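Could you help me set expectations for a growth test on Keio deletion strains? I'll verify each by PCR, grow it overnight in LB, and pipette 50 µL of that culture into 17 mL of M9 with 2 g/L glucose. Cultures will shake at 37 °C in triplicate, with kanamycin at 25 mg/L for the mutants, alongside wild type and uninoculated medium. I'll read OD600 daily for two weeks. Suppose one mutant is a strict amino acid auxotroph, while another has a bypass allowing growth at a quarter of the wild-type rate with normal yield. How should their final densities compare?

The bypass mutant should finish at about the wild-type density, roughly OD600 1.5 to 2 depending on your spectrophotometer, while the strict auxotroph should stay close to its starting density, most likely at a few hundredths and below about 0.1. Expect a difference of well over tenfold.

The unwashed inoculum does bring some LB with it, which could feed the auxotroph. However, 50 µL into 17 mL is a 340-fold dilution. An overnight culture at an OD of roughly 3 to 5 gives a starting OD of about 0.01 to 0.015, and the medium carried over is already partly spent. Even if the required amino acid were still at a millimolar or so in that culture, it would be only a few micromolar in the flask. That might support a doubling or two, perhaps a little more for an amino acid needed in small amounts, and then growth would stop. Longer incubation cannot increase that supply, so carryover will not blur the comparison.

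The bypass mutant has plenty of time to catch up. Wild-type E. coli doubles in roughly 60 to 80 minutes in glucose M9 at 37 °C, so a quarter of that rate means a doubling time of about four to five hours. Reaching the plateau takes around seven doublings, or roughly 30 to 40 hours plus the lag after transfer from LB. Since its yield is normal, the same 2 g/L of glucose will produce about the same biomass.

In your daily readings, wild type should be at its plateau on day one, and the bypass mutant should be visibly behind on day one and level with it by day two or three. Both may drift a little during the long stationary phase, but they will remain far above the auxotroph.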